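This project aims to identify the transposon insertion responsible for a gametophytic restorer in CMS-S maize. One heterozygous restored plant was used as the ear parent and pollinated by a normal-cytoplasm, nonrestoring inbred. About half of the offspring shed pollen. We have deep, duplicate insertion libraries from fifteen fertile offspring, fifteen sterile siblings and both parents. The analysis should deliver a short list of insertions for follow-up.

The choice of filter depends on how the restorer was transmitted. When it passes through CMS-S pollen, only restored grains function, and new restoring mutations at other loci are selected along with it. Some fertile offspring can then lack the original insertion, and the filter must tolerate them.

Here the restorer passed through the egg, which functions with or without it, and the inbred's pollen needed no restoration. Nothing in this cross favored new restorers, so we will use ordinary strict cosegregation.

1. We will list insertions present in the ear parent and absent from the inbred.
2. We will check that duplicate libraries agree, settling doubtful calls by PCR.
3. We will retain insertions present in all fifteen fertile plants and absent from all fifteen sterile ones.
4. Because linked insertions may pass together, we will genotype more siblings and score recombinants for roughly 50% starch-filled pollen.
5. We will seek independent restoring alleles of the remaining gene before calling it causal.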